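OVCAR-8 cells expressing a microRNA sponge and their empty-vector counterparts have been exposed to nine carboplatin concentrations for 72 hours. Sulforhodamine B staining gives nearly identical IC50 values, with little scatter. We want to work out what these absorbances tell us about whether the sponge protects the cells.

Write absorbance as A = S + D, the contributions of survivors and of doomed cells still attached. Equal A implies equal S only if D also matches. Because carboplatin kills slowly, sensitive cultures may hold more D, concealing a smaller S. Replication cannot remove D, and another drug's behavior cannot measure it. Time should shrink it.

Therefore, run 72-hour and 120-hour exposures together, keeping untreated wells growing, and compare IC50(sponge)/IC50(vector) at each before ruling out protection. This explanation remains untested, so verify any late separation by colony formation.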